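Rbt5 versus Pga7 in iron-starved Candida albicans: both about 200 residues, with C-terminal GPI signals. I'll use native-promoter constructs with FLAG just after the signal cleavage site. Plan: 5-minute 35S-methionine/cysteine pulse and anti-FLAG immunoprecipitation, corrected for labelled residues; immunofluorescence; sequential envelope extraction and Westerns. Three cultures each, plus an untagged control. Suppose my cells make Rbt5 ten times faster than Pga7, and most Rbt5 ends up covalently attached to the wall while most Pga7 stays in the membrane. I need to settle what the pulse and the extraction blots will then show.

The tag position is what matters in a GPI protein. A C-terminal FLAG would be removed with the GPI signal or interfere with anchoring. Placed just after signal cleavage, it stays on the mature protein, far from the residues near the anchor site that govern wall versus membrane sorting. Eight residues there are unlikely to disturb folding or export, and both proteins carry the same insertion. Neither readout requires haem-transfer activity, so the tag should not change the comparison.

The pulse should give roughly tenfold more Rbt5 signal than Pga7 after correction for labelled residues. At five minutes, most labelled protein should still be in the secretory pathway and extractable, so wall attachment will hide little of it.

On the blots, most Pga7 should appear in the detergent-soluble membrane fraction. Most Rbt5 should remain in the SDS-washed wall and emerge at the wall-release step, using glucanase or HF-pyridine, probably as a broad glycosylated band. The membrane fraction alone will therefore understate Rbt5 production. The untagged control should lack these specific bands.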